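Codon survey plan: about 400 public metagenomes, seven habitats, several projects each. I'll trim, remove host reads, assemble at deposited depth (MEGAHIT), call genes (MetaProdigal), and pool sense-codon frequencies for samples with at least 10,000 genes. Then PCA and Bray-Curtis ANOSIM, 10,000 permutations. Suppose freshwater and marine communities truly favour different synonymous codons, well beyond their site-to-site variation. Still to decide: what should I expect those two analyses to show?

Assembling at deposited depth means that shallow samples will yield mostly genes from abundant organisms, while deep ones will add rarer members. Could that distort the habitat contrast? Depth would have to track habitat and shift codon frequencies by about as much as the true difference. Here each habitat draws on several projects, and 10,000 genes supply roughly a million codons or more, so counting noise is tiny. Shallow and deep assemblies also both sample their own habitat's organisms. Depth should add some scatter within groups, which is unlikely to erase a difference well beyond site-to-site variation.

I expect freshwater and marine samples to form distinct clouds in the PCA, probably on the leading components, with the favoured synonymous codons loading in opposite directions. If the preference follows GC content, the split will be between G/C-ending and A/T-ending codons. The pairwise ANOSIM should give a clearly positive, probably high R, because between-habitat distances will mostly outrank within-habitat ones. Its p-value should be at or near the permutation floor of about 0.0001.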